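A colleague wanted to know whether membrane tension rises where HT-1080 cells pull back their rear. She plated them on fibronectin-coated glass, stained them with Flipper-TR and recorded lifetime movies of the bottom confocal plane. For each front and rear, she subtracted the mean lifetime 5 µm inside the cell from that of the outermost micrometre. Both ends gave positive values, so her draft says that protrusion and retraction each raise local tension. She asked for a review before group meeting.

The conclusion does not follow, because even a motionless edge would give a positive value. Membrane adhered to glass reads about 0.25 ns shorter than free membrane, and at the outline the optical slice includes free membrane curving upward. Her outer band sits in the resulting 1–2 µm rim, which needs no actin activity. Her 5 µm reference also lies inside any protrusion's gradient.

She should sort edge sectors into advancing, quiet and retracting at ±0.2 µm/min, then plot lifetime against distance from the outline to at least 10 µm. With her existing movies, she can omit the outer 2 µm and compare slopes and absolute lifetimes.

The stronger test adds cells of matching shape arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Their profile flattens where the rim ends, and subtracting it from the untreated profile at each distance leaves the actin-dependent signal. A long, roughly linear decline would support raised tension at the front. A rim followed by a low plateau would give no such support at the rear.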